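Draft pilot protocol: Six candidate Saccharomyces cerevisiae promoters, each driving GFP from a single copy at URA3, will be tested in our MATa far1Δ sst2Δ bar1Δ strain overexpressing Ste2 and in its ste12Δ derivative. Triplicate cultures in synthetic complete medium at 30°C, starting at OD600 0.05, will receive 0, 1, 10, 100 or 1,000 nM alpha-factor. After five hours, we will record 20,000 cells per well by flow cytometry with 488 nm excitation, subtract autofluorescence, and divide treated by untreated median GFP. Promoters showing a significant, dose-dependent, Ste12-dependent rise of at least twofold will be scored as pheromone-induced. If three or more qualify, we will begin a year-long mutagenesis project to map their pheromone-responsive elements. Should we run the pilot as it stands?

The score treats a rise in GFP per cell as a rise in promoter activity, but GFP also accumulates when cells enlarge or divide more slowly. Ordinary pheromone arrest would be the obvious cause, and far1Δ removes its main route. Nutrient exhaustion is unlikely to separate the cultures, since a typical 90-minute doubling time would bring them only to about OD600 0.5. Loss of Bar1 limits pheromone degradation, five hours allows ample GFP maturation, and the shared integration site controls for position.

Treated and untreated cells may nevertheless differ physically. This strain lacks Sst2 and will spend five hours at doses reaching far above those needed to saturate its response. Deleting FAR1 leaves the mating transcriptional program intact and does not guarantee normal size, shape or growth under such sustained signaling. Larger or slower-growing cells could be brighter with no specific regulation of the candidate promoter, and subtracting autofluorescence would not remove that extra GFP.

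The ste12Δ derivative does not settle this, because it loses the broad physiological response along with direct promoter induction. A general increase in brightness could thus be significant, dose-dependent and Ste12-dependent. Whether it would reach twofold is unknown, but even a smaller increase could lift weak candidates over the threshold. It would also act on all six together, so requiring three positives offers little protection against a year spent seeking elements that are absent. Light scatter could flag enlargement, but would not measure the effect on GFP accumulation.

The pilot should run with one addition: a constitutive promoter, such as ACT1, driving the same GFP from URA3 in both backgrounds at every dose. Candidates should qualify only if their induction remains at least twofold after division by that reporter's fold change. Confidence is high that this control is worth its small cost, even though it may well prove flat.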